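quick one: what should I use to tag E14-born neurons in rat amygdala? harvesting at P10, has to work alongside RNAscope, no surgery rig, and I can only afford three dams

I'd use a single intraperitoneal injection of EdU, 10 to 25 mg/kg in sterile saline, on E14, with the click reaction after RNAscope. It labels clearly and needs no acid. Don't borrow the usual 50 mg/kg BrdU dose, as EdU is more toxic and going above about 25 mg/kg can cost you pups. The lower range should leave litters near normal at birth, but effects by P10 are less certain, so check pup growth and labeling.

Confirm whether your supplier calls plug day E0 or E1. At P10, perfuse with 4% PFA, postfix for 24 hours, sink in 30% sucrose and cut at 14 to 20 µm onto Superfrost Plus slides.

BrdU at 50 mg/kg is the fallback. Make it fresh at 10 mg/ml in warm sterile saline and give 5 ml/kg. Run RNAscope first with tyramide dyes, then stain for BrdU. The heat retrieval may expose enough BrdU by itself. If not, add 2 N HCl for 15 to 30 minutes at 37°C after developing the RNA signal, then neutralize in borate. Acid can weaken fluorescence and DAPI, so try it on spare sections with the positive control probe.

Inject all three dams and sample pups from each, since the litter is your experimental unit. If you can, stagger them so that you see the first litter's size and staining before committing the others.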